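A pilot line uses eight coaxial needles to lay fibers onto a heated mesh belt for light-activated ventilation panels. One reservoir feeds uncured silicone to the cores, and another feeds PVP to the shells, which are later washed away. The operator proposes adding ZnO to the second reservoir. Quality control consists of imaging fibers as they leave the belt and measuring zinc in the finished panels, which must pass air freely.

1. What could the proposal cost?

It could cost nearly all the airflow, because silicone cured against ZnO-loaded shells can merge into film on washing.

2. Would good images and only 1 wt% residual ZnO exclude this?

They would not. Shells hide the core's condition, and fusion occurs even with that little retained. Measure permeability after washing.

3. Which sequence keeps the pores open?

Spin without particles, cure (100 °C, 24 hours), and wash thrice with ethanol. Then graft ZnO from isopropanol (0.1–0.35 mg/mL, 4–14% of mat mass) using UV (365 nm, 5 mW/cm², two hours), rinse and dry.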